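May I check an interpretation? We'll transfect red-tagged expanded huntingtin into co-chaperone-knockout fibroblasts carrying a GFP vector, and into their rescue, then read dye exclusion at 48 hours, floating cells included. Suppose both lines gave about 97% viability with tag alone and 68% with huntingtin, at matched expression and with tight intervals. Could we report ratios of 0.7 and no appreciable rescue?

Matching ratios built on a treated control can conceal a difference, because any harm from that control drops out of view. Prolonged warming does this in yeast, suppressing stress granules in normal cells so that defective mutants no longer stand out. In a proteostasis knockout carrying a GFP vector, the tag itself can kill, which would call for reagent-only normalisation to uncover the rescue.

That distortion requires a depressed denominator in one line. Yours would be 97% in both, and since no baseline can exceed 100%, there is no room for meaningful tag toxicity.

So yes, normalise to the tag as planned. With that outcome, report that the construct lowers viability by about 30% in each line, and that restoring the gene gives no appreciable protection at 48 hours.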